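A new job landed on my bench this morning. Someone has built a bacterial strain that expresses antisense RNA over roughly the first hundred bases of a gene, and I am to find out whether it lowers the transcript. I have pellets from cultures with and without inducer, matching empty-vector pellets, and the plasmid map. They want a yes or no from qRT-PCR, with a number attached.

What would each primer pair actually see? Anything contained in the cloned segment will pick up the construct and its RNA. My instinct is to escape that by going far down the gene, but then I'm assuming that pairing destroys the entire message. It might remove only the bound portion, and I would answer "no" for a strain that works. A second distant pair would share the same blind spot.

So my deciding assay has to cross the end of the antisense. Counting from the start codon, I'll anchor the forward primer at about +15 and the reverse at about +175. The construct has nowhere for that reverse primer to bind, which I'll verify on plasmid free of chromosomal DNA.

Using random-primed cDNA from DNase-treated RNA, I'll subtract reference Ct from target Ct, take induced minus uninduced, and report 2^(−ΔΔCt) as the fraction left. The empty-vector samples should give about one.

Support for such local depletion is thin, and not every lab sees it. I'll find out here by adding an amplicon at +250 to +370 and keeping its result separate.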